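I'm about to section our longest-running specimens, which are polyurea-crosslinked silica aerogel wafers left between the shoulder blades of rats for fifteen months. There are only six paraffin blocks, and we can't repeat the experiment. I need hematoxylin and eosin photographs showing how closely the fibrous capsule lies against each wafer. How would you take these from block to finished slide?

The usual choice for precious sections is an adhesive slide, such as silane or poly-L-lysine, but this aerogel readily detaches from both early in staining, as it does from Superfrost. A wafer can look perfect in the wax ribbon and still leave you photographing an empty capsule, with no surface to measure against.

Use glass coated with egg albumin instead, since it can carry the wafer through staining and coverslipping.

Cut at 5 µm and keep extra sections, as getting an even slice may take a few tries. The evidence behind albumin is modest, so risk just one section initially, together with a section of unused wafer. Confirm that the aerogel is present before dewaxing, then confirm it again on the finished slides. Loss in that interval means it did not adhere. Stain the others once you are satisfied.

Photograph only intact boundaries, and use the unused wafer to recognize ordinary staining and cutting marks. If a capsule comes out empty, consult your retrieval notes and recut before drawing any conclusion about resorption.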